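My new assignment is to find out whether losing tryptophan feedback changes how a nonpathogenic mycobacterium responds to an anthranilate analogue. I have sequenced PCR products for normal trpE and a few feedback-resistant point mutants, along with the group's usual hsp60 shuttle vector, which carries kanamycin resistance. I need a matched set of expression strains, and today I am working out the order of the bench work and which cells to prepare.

The question I should settle first is which cell will first express these genes. By habit that would be DH5α, which recognizes hsp60. It might accept normal trpE and give me no correct mutants at all, probably because the unchecked enzyme disturbs its chorismate or anthranilate levels. I am tempted to think that rich broth, or leaving out the partner subunit, makes this safe, but neither is dependable.

So I need competent mycobacteria ready on ligation day. I will ligate into dephosphorylated vector, desalt, electroporate most of each mutant reaction directly into them, and plate everything on kanamycin. Normal trpE can take the ordinary route.

Verification also has to stay out of E. coli. I will find candidates by junction PCR, then digest and sequence amplicons spanning the promoter and gene. In medium lacking tryptophan, only the mutants should tolerate more fluoro-anthranilate than empty vector does.

Support for all this is limited and qualitative, so I will try the leftover ligations in DH5α. If even normal trpE fails, I will suspect my reagents first.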